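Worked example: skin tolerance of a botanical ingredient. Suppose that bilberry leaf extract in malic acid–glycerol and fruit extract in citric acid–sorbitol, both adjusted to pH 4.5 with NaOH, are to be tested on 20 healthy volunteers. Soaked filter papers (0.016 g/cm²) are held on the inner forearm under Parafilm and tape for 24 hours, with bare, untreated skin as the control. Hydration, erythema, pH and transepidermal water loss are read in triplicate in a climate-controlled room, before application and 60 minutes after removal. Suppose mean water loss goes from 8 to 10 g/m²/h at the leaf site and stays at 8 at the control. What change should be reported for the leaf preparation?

The obvious calculation is (10 − 8) − (8 − 8) = 2 g/m²/h, a 25% rise that suggests the leaf preparation slightly weakens the barrier.

However, only the treated site spent a day sealed under damp paper and film. Occlusion swells the stratum corneum with water, which later evaporates and registers as water loss. Most of that excess disappears within an hour, so it could hardly explain a rise of 15 or 20 units. Here the rise is only 2, and lingering hydration or mild disturbance from the dressing could plausibly supply much of it. Bare skin shares neither effect, and triplicate readings cannot remove the bias.

The result should therefore be reported as a rise of 2 g/m²/h for the preparation and occlusive patch together, with the preparation's own contribution undetermined. To measure that contribution, add an identically sealed, water-soaked patch and subtract its change. A sealed malic acid–glycerol patch at pH 4.5 would further separate the leaf extract from its solvent.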